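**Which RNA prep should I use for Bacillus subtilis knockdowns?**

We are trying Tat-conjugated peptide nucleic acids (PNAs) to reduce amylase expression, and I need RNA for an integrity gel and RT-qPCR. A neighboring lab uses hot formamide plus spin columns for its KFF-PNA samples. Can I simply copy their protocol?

**Best answer:** Test it with each of your own intact conjugates first. In Salmonella, formamide extraction after Tat-PNA moves the 23S and 16S bands well out of position despite cleanup, whereas lysozyme with identical columns does not. Bare Tat and 5 μM KFF or RXR conjugates don't trigger this, so your neighbors' experience cannot settle it.

For Bacillus, this is unverified. Extract matched aliquots both ways, including scrambled and untreated controls. Start with 5 minutes of 0.5 mg/mL lysozyme in TE at room temperature, confirm adequate lysis, and choose the preparation whose treated and untreated bands coincide.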